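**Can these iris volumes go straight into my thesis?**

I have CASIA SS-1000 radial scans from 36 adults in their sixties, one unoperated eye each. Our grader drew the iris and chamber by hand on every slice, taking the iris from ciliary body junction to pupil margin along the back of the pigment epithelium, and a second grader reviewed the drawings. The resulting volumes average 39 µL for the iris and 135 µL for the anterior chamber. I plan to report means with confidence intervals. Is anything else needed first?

Report the volumes as they stand, with the means and confidence intervals you planned.

The time to adjust iris volumes is when they come from unedited automatic outlines. Pigment dims the root and the pupil margin blends with the lens, so software tends to stop short at both ends, even on good scans. That can leave the iris about 3-3.5 µL too small, while the chamber comes out around 1% too large.

Your boundaries, however, were drawn by a person on every slice, already reach those landmarks, and have been reviewed. No automatic outline determined your numbers. Adding an allowance would count the same tissue twice and inflate your iris mean by nearly a tenth.

You can proceed in the ordinary way.

1. Confirm that each participant has one row and that the units are consistent. One cubic millimetre equals one microlitre.
2. Plot each set of volumes to look for skew or data entry mistakes. Check odd values against the original records, and keep them if they are real.
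3. Calculate the mean and sample standard deviation, s, for each structure.
4. Calculate the 95% confidence interval as mean ± t × s/√n. With 36 people, there are 35 degrees of freedom and t is about 2.03, so use mean ± 2.03 × s/6. Because each person contributes one eye, there is no correlation between fellow eyes to model.
5. State the instrument, number of slices, anatomical landmarks and review procedure in your methods, and describe who the participants were.

In the discussion, mention that even experienced graders are somewhat unsure where the iris root ends. This is a normal limitation of hand tracing and gives you no reason to shift the values in either direction. Your reported means remain 39 µL and 135 µL.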